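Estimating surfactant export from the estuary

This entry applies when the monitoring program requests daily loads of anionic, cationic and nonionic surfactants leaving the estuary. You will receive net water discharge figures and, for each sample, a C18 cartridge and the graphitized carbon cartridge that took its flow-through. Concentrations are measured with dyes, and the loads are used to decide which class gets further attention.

1. Elute each cartridge into its own labeled vial with 8 mL of acetonitrile, and never combine them. C18 holds mostly anionics and nonionics, and carbon holds mostly cationics and nonionics. Once mixed, anionics can erase the cationic signal, making a real load disappear, while cationics overstate the nonionics.
2. Dry under nitrogen and redissolve each in about 4 mL of ultrapure water. Record the volume, because it converts concentration to amount.
3. Test both extracts for all three classes, with a procedural blank for each cartridge, because neither sorbent is fully selective.
4. Add the two amounts for each class and divide by the sample volume. Multiply this concentration by daily discharge to obtain the load. Adding at this stage cannot disturb the dye chemistry.
5. Spike replicate extracts with cationic standard, because masking can persist. Flag nonionics wherever cationics reach similar levels in the same extract.
6. Process a mixed standard in salt water and report its recoveries, because existing estimates are thinly supported. More than half the cationics may be lost, so label that load a likely underestimate.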